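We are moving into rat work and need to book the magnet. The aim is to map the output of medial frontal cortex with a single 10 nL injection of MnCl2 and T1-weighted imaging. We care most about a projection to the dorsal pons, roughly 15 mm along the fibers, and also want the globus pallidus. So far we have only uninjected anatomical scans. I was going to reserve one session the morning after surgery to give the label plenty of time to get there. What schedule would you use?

Add a session on the day of surgery. By the next morning, the projection you care about most may already be fading.

Estimate arrival by dividing path length by transport speed. Using the optic nerve figure of about 5 mm/h, 15 mm takes around three hours. After that, waiting helps only while Mn(II) enters the region faster than it leaves. In mice, a nanoliter cortical deposit is almost exhausted within a day, and direct targets can dim along with it, however far away they are.

Provisionally expect the pons to enhance within hours and then decline. The pallidus is much closer, but it may be brighter the next day because the heavily loaded striatum can go on supplying it. Reserve that expectation for regions behind a well-filled relay, as almost every region has some indirect route.

These expectations rest on limited mouse evidence, and a rat's paths are longer, so begin with a pilot.

1. Image a few rats before injection and at 30 minutes, then at about 3, 6, 10 and 24 h.
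2. Register the images and normalize their intensities. Use the dark core at 30 minutes to verify placement.
3. Follow the injection site over time. If it is still bright at 24 h, direct targets may still be receiving supply, and you should extend the series.
4. Draw small regions on both sides, starting at about 0.3 mm wide. Check the fluid and tissue beside the dorsal pons for spillover from the ventricle.
5. Express mean intensity S as percent enhancement, 100 × (S(t)/S(30 min) − 1).

For the main experiment, keep the baseline and 30 minute scans, the pilot time that shows the pons best, and 24 h. Compare the two delayed measurements using a mixed model with rat as a random effect. Report them as intensity changes, and do not infer synapse counts from their timing.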